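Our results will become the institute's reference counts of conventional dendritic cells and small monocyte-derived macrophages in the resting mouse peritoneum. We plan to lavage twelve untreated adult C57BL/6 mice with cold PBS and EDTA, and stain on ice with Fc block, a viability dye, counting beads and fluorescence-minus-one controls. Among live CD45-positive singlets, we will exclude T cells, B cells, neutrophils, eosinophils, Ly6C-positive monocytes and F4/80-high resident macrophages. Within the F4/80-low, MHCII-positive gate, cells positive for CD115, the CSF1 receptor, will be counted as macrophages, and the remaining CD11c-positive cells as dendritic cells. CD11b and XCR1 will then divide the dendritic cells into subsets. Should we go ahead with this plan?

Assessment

Your counts depend on CD115 both surviving the preparation and meaning what you take it to mean. The receptor is readily shed or internalised when cells are warmed or activated, which would push macrophages into your dendritic cell gate. However, cold lavage and staining on ice slow both processes, and EDTA inhibits the metalloprotease responsible for shedding, so that is well covered. Macrophages also bind antibodies through Fc receptors and are autofluorescent, but your Fc block and fluorescence-minus-one controls address those effects, and the brightest resident cells are excluded anyway.

The meaning of a true CD115 signal is harder. The CSF1 receptor is expressed by progenitors of both monocytes and conventional dendritic cells, and some mature type 2 dendritic cells, or cDC2s, retain it. These cells are also MHCII-positive, low for F4/80 and generally negative for Ly6C, so they would pass your exclusions. Because you split on CD115 first, any that stain positive would be counted as macrophages before CD11c was considered. Reversing the order would not help, since some small peritoneal macrophages express CD11c.

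Nothing downstream would reveal this. CD11b is shared by both populations, and XCR1 identifies only cDC1s. Each misplaced cell would raise the macrophage count, lower the dendritic cell count and inflate the apparent cDC1 share. Both populations are small, so a modest overlap could matter, and twelve mice would simply reproduce the same bias more precisely.

I would not adopt this gate for reference counts yet. I think some misclassification is likely, though I cannot tell you how much. Keep your collection method, but first run a small pilot with an independent lineage marker, ideally a Zbtb46 reporter, examining the CD115-positive, CD11c-positive cells in particular. Include CD26, CD64 and CD88 in that pilot to find which surface combination best tracks lineage, then use it for the twelve mice, reporting any unresolved cells as a separate population.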